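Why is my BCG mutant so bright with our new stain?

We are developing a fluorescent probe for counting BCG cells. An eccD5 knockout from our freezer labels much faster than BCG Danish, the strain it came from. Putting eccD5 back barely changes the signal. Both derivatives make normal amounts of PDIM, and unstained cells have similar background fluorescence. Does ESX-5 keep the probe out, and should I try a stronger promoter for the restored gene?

The telling detail is that the brightness persists after you restore eccD5. BCG normally needs ESX-5 to grow, so making the knockout may have selected a cell whose envelope was already leaky. Complementation would preserve that defect, and normal PDIM cannot rule it out.

Before changing promoters, run ampicillin discs on triplicate lawns of all three strains, using the actual parental stock. Try 200 µg ampicillin with 25 µg clavulanic acid to inhibit beta-lactamase. These are M. marinum amounts, so establish that a known leaky BCG strain gives a larger zone than your parent. Wait for continuous growth and compare areas using π × (diameter/2)². There is no fixed cutoff, so use the replicate spread and leaky control as your scale.

Also blot for PE_PGRS secretion. If secretion is back but both derivatives remain hypersensitive, complementation worked and a secondary envelope defect probably explains the staining. You could not then credit ESX-5 with excluding the probe. Evidence for such PDIM-independent leaks is sparse and comes from M. tuberculosis, so let your own plates decide.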